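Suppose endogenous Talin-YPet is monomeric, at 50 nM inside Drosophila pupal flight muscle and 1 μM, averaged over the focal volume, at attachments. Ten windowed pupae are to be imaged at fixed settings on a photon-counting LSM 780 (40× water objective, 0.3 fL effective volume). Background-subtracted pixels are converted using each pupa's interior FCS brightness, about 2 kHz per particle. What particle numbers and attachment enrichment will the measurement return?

A concentration of 50 nM in 0.3 fL corresponds to about 9 molecules, and 1 µM to about 180. At 2 kHz per particle, these give roughly 18 kHz in the interior and 360 kHz at attachments. The conversion holds if a molecule yields the same detected count rate in both places, with pixel counts divided by dwell time.

One difference is that the attachment is twenty times brighter, so detector dead time would not cancel. With a dead time of some tens of nanoseconds, however, 360 kHz loses only about 1–3% of counts. Substantial compression would require rates of several megahertz.

A second is that FCS measures diffusing molecules, whereas attachment Talin is largely bound and could bleach cumulatively. A scan exposes each molecule only briefly at this modest brightness, so little loss is expected in a single image. The fluorophore and cytoplasmic environment are shared, and monomeric Talin means that one calibration particle is one YPet. Calibrating within each pupa also removes most variation from the window and optical path, given similar depths.

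Finally, background is subtracted from the pixels but also affects FCS. If it made up 10% of the interior signal and went uncorrected, brightness would read 10% low and both particle numbers about 11% high. That factor cancels in the enrichment, and background would need to rival the YPet signal to cause a twofold error in the numbers.

The measurement should therefore return about 9 particles per focal volume in the interior and about 175–180 at attachments, an enrichment close to 20-fold. These figures count fluorescent Talin averaged over the focal volume, so the concentration within the thin adhesion layer itself may be higher.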